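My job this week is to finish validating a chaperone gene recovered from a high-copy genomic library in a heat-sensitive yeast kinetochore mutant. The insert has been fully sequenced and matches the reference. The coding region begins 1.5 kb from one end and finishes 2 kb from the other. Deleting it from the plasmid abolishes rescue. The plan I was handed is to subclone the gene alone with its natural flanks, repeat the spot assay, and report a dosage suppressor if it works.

Genomic library fragments are cut without regard to gene boundaries, so some end inside a coding region. Translation then carries on into the vector, and the changed protein may suppress where the normal one cannot. Confirming such a hit with a C-terminal tag can mislead, because the tag changes that end too. In that situation I would translate across the junction and treat the hit as a mutant allele until I had tested the intact gene.

My coding region finishes 2 kb short of the vector, begins well inside the insert, and matches the reference. It has its own start and stop codons, so there is no fusion to investigate. The planned subclone adds no tag either. I can follow the plan as written.

1. I will amplify the gene from wild-type genomic DNA, including its promoter, stop codon and 3′ UTR. The deletion showed that this region is necessary, and the subclone will show whether it is sufficient.
2. I will put it into the library's own vector, to keep copy number comparable, and sequence it to exclude PCR errors.
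3. I will transform the mutant afresh with the subclone, the library plasmid and empty vector, and pick several independent colonies of each.
4. I will match the culture densities and spot serial dilutions at permissive and restrictive temperatures. All three strains will share each plate, because suppression can vary with the medium.
5. If the subclone rescues about as well as the library plasmid, I will report ordinary dosage suppression. If it is weaker or inactive, I will check whether I trimmed a regulatory sequence or left behind something else in the insert that contributes.

Should someone later want a tagged version for blots, this subclone will serve as its untagged comparison. For now I need only one new construct, and I can order the primers today.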